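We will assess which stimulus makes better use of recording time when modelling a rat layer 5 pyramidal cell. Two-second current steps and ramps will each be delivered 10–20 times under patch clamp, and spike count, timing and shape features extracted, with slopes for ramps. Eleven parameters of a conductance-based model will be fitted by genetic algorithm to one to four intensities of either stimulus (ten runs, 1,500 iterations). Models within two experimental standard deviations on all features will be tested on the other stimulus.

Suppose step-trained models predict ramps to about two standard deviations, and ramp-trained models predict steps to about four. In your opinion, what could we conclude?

The first thing I would ask is whether the algorithm simply fits ramps badly, making the stimulus look worse than it is. To explain a twofold gap, ramp fits would have to stall well short of their targets. But you only test models that already match every training feature within two standard deviations, with the same search budget for both stimuli. If models pass on ramps and still miss steps, the likelier explanation is that ramp responses leave some parameters loosely constrained, which is what you set out to measure. That makes physiological sense, since steps expose both abrupt onset and adaptation at constant drive, whereas ramps mix adaptation with rising current.

The two errors also use different yardsticks. If step responses were about twice as reproducible, similar absolute misses could produce your gap. Your repeats will show this directly, but I would not expect so uniform a difference across count, timing and shape features.

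I would conclude that steps make better use of recording time for this cell, model and feature set, comparing equal numbers of sweeps. Step-trained models predict ramps about as well as your acceptance threshold demands, while ramp-trained models miss steps by twice that. Prioritise steps, and keep a few ramps for validation.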